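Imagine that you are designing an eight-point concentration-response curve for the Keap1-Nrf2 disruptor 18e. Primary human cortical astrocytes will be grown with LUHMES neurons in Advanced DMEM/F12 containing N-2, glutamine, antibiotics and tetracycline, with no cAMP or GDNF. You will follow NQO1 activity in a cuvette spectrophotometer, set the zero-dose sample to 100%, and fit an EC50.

Start by testing baseline and induction in astrocytes alone, across media.

Question 1. How is that test done?

Pre-incubate for 24 hours in maintenance medium, the planned medium, and Neurobasal with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. Expose the cells to 10 nM CDDO-Me or 0.1% DMSO for 30 hours. Compare dicoumarol-subtracted rates, including vehicle rates, at two protein loads (1 and 2 µg, scaled for the cuvette).

Question 2. Why not simply fit the curve?

The planned medium increases basal NQO1 through Nrf2 even without cAMP or GDNF, and 18e gives virtually no induction in these co-cultures in it. Setting zero dose to 100% disguises the elevated starting point, and a flat curve yields no meaningful EC50.

Question 3. What follows if only the planned medium gives a high, flat result?

Try Neurobasal/B-27 ahead of supplement omissions or extra replicates. It may not restore induction with neurons present, so confirm differentiation and an 18e response in a small co-culture. Then run the eight concentrations in the medium that passes.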